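The γGT-Cre mouse is meant to remove a chosen gene from the kidney, so that any consequences can be traced to that organ. Yet it can also remove the gene in the spine, which routine checks omit. Spinal deformities, possibly arising locally, may then be read as evidence that the kidney controls growth.

Similarly, a standard set of surface stains is meant to pick out dendritic cells. In mouse colon it also admits certain macrophages, so the count rises and macrophage behaviour is ascribed to dendritic cells. Additional stains are needed to tell them apart.

Each method is trusted to be exclusive in territory where that was never established.

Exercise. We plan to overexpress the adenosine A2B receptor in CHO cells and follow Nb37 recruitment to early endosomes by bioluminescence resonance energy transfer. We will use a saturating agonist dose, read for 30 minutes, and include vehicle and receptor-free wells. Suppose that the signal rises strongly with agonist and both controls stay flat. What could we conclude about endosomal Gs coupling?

Solution. Nb37 is the selective tool, Gs is the intended target, and Gq/11 could be the spine or the macrophage. Flat controls would show that recruitment needs agonist and receptor, without identifying the G protein. In split-luciferase assays in HEK293 cells, most of this receptor's endosomal Nb37 response depends on Gq/11. For CHO cells and a different readout that is only a suspicion, but it means we could be claiming strong Gs coupling where there is little.

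No Gs claim is yet justified, because Nb37 and its fellow sensor KB1691 can both report Gq/11 activation. To settle it, incubate cells for 30 minutes with 1 µM YM-254890, a Gq/11 inhibitor, beside a 0.1% DMSO control, and maintain both during measurement. Matching traces would support the Gs interpretation. If the treated trace is smaller, assign only that remainder to Gs.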